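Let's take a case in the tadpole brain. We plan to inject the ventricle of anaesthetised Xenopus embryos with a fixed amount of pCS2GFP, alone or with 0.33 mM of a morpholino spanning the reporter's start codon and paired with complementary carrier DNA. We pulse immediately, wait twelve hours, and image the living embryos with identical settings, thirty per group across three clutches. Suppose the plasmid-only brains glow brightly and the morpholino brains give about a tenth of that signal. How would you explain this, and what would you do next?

Think about the order of events in an electroporated cell. The morpholino is uncharged, but pairing it with DNA lets the field move it in along with the plasmid. It is therefore present before any GFP message is made, and once it exchanges its carrier for that message, it can block initiation at the start codon. There is no existing GFP to decay, so a large difference at twelve hours is reasonable.

The alternative I'd weigh first is poorer plasmid delivery, since only one mixture contains morpholino and carrier. The extra oligonucleotide could compete for entry or alter conductivity. However, it would have to cut delivery by about 90%, with the plasmid dose and pulses unchanged. A submillimolar oligonucleotide adds only modestly to the ions in the ventricle and tissue, so I could believe a small effect much more readily than a tenfold one.

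Cell death or general inhibition of translation would likewise have to remove most of the output from the transfected cells. The 0.33 mM is the concentration in the pipette, and only a fraction reaches the cytoplasm. Morpholinos are usually tolerated under such conditions, and killing on that scale would probably leave cloudy tissue or debris in the ventricle. Your comparison doesn't formally exclude these effects, but neither is a likely main cause.

I'd read this as sequence-specific inhibition of GFP translation, by roughly 90%, showing that the morpholino reaches the same cells as the plasmid and works there. Next, repeat it with a mismatched morpholino and its own carrier at the same concentration, and include a red reporter lacking the target sequence, checking any shared pCS2 leader. I expect green to fall only with the matching morpholino while red stays about the same. You can then move to an endogenous target, allowing time for its existing protein to turn over.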